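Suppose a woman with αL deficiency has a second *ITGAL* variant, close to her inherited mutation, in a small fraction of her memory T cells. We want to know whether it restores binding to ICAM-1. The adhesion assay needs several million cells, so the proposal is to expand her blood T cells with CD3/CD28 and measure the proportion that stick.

Measured adhesion is a weighted average, A = pV + (1 − p)D, where p is the fraction carrying the variant, V their adhesion and D that of deficient cells. As p approaches zero, A approaches D regardless of V.

Expanded patient lines lack detectable LFA-1 even when the blood contains revertants, so poor binding would say nothing about her variant. Deficient cells multiply normally with CD3/CD28, and there are anecdotal signs that revertants do not.

We must therefore raise p another way. First, sequence αL-positive cells sorted from uncultured blood to confirm that they carry the variant. Attempt to grow them only if they dilute a division dye during five days of unsorted stimulation, with αL stained at harvest.

For assay quantities, edit her deficient line with CRISPR-Cas9 and donor templates. Install the second variant while retaining the inherited mutation, and separately repair the inherited mutation as a positive control. Sort and expand αL-positive cells and verify their genotypes. This tests the variant, though natural revertants might behave differently. Run the adhesion assay on these edited lines beside her unedited cells.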